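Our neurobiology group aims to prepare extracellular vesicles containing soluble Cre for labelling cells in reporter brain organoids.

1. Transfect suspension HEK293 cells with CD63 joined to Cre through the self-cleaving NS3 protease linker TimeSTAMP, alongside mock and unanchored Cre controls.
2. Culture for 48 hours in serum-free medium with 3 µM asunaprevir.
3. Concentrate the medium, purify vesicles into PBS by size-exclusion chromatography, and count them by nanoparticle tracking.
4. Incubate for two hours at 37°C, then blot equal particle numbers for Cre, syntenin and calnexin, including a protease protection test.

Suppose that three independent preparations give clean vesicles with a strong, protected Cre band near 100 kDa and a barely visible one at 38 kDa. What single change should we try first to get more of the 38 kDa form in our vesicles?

A protected band near 100 kDa is about the size expected for intact CD63, linker and Cre together, so loading appears to work and release is what fails. Protection argues against Cre stuck to the outside, and clean vesicles in three preparations make cell debris or a bad batch unlikely. More expression would probably just give me more fusion protein.

My first thought is to lengthen the incubation, but that relies on the protease being free to work after chromatography. Asunaprevir is lipophilic and binds NS3 at around nanomolar concentrations, far below the 3 µM supplied. The column removes drug from the surrounding liquid, while drug in the membrane or bound to NS3 can travel with the vesicles and rebind. Dialysis might help, though it would still leave me asking an enzyme up to two days old to work inside vesicles sitting in PBS.

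That makes me ask why the drug is there. It is meant to keep Cre tethered until sorting is complete, which is necessary only if cleavage would otherwise far outrun loading. Nothing in the outline shows that for this fusion, since neither the mock nor unanchored Cre tests the linker without inhibitor. NS3 can cut quickly, but its rate depends on the variant and on how accessible its sites are beside CD63. If cutting is slow enough here, some fusion will enter vesicles intact and then have the rest of the culture period to release Cre inside.

The opposing risk is real, because early cleavage would leave Cre in the cytosol and little in the vesicles. A defective linker is also possible, as the faint 38 kDa band could come from stray proteolysis. A drug-free culture would help separate these cases, whereas a modestly lower dose might still saturate the enzyme and teach me nothing.

I would therefore leave out the asunaprevir first, keeping everything else the same. I am only moderately confident that this will raise the yield, but fairly sure it is the most informative single change. I would compare protected 38 kDa signal per particle with a parallel 3 µM culture and the unanchored control, and blot the producer cells to see whether Cre is being released too early.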